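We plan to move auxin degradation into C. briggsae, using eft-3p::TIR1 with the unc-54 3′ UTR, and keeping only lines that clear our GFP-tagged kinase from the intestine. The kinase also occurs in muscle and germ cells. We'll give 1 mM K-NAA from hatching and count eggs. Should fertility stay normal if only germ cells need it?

Most people would worry that the construct won't work in another species, but your intestinal screen covers that. What it leaves untested is where else it works. Borrowed selectivity can fail, letting bystander cells produce effects ascribed to the target. Fly "brain" drivers can also label the nerve cord, which probably explains one apparent sleep rebound.

Here, germline kinase loss could reduce fertility and masquerade as a somatic requirement.

In C. elegans, this driver can strongly deplete germline proteins, probably through low TIR1 expression there. Labs' findings are mixed, and for C. briggsae it's only a suspicion. Measure germ-cell GFP after your full treatment against tagged animals lacking TIR1. Then compare germline-only and intestine-only depletion, verifying both drivers. Assign an egg deficit to the soma only if germline kinase remains intact.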